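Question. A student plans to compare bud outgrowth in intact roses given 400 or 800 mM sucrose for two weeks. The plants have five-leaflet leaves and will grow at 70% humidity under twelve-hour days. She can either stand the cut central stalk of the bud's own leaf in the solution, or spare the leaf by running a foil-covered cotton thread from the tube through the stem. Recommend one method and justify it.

Model answer. The methods differ in whether a heavily loaded solution has to cross an absorbent bridge to reach its destination. Such a bridge has much surface for little volume. Any water lost there strengthens the remaining liquid, and the stronger it starts, the sooner solids can form.

The thread is that bridge, and both treatments could deliver less than their labels say. Because the losses are unknown, the higher dose need not supply twice as much as the lower. The student might report a plateau, or no effect at all, that really reflects her apparatus.

Foil might seem sufficient, but it is a known property of this rose system that sugar from 300 mM upward crystallizes along covered wicks. Evaporation is probably responsible, although that has not been established.

She should therefore keep both concentrations and feed through the stalk, or rachis. With a filled 1.5 mL tube supported beside the leaf, she should remove every leaflet except the basal pair and submerge the freshly cut tip immediately to limit air entry. Mannitol controls should be fed this way too. She must keep the tips covered with solution, and after one week shorten each by 0.5 cm to renew the absorbing surface, returning it straight to its tube.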